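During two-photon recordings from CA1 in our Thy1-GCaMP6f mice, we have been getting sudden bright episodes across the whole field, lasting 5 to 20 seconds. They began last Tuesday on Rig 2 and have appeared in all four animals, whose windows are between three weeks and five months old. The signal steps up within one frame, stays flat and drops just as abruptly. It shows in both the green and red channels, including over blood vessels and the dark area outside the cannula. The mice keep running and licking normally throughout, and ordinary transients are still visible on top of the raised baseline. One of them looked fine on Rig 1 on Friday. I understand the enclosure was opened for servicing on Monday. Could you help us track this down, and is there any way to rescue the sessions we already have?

This is almost certainly stray light reaching the detectors, since square steps in both channels outside the tissue cannot be calcium. Monday's servicing probably left a gap or uncovered an indicator LED.

1. With no mouse and the laser shuttered, record at normal PMT gain while switching room lights and monitors and running the task.
2. Check panel seams, cable ports and the objective shield, then seal leaks with blackout foil.
3. If steps persist in total darkness, check PMT cables, grounding and the preamplifier.

Your sessions are probably recoverable. Subtract each frame's offset, measured outside the cannula, before neuropil correction and dF/F, and confirm that vessels stay flat. Drop transition frames and saturated stretches. Added shot noise remains, so check that your results hold without the episodes, especially if they coincide with task events.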